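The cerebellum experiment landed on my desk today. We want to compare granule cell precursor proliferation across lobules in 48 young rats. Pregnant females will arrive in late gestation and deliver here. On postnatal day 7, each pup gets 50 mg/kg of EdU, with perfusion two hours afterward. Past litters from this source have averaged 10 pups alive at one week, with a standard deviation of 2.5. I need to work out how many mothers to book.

Most people would divide the target by the usual litter size and add a margin for chance. Is there anything here to stop me doing that?

The dose makes me pause, because 50 mg/kg given to a pregnant rat can reduce the number she delivers. For prenatal labeling followed to birth, I would drop to between 10 and 25 mg/kg before relying on past litters. But our injections go into week-old pups. The pregnancies are never exposed, and the tissue is fixed two hours after dosing, before damage over further divisions could cost us animals. Our records describe exactly the litters we will have.

So the ordinary calculation stands. Dividing 48 by 10 suggests five mothers. For roughly 95% assurance, I want 10 × n − 1.645 × 2.5 × √n to reach 48. Five yield only about 41 by that rule, while six yield about 50. I am booking six confirmed pregnant females and keeping the dose as written.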